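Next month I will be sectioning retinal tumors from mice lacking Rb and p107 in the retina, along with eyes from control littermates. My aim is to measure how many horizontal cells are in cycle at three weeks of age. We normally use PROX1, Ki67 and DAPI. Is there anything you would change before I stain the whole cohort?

Run a small pilot with a cone marker added. In human RB1-null retinal organoids, dividing cone precursors express PROX1 and pass for horizontal cells, but your mouse tumors may differ. Co-stain a few mutant and age-matched control sections, and look for both markers within individual cells.

If overlap is common, include the cone marker throughout the cohort and count those cells apart from candidate neurons. If it is rare, keep your normal panel, checking cycling cells for VSX2 to set aside likely progenitors before you call them horizontal cells.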